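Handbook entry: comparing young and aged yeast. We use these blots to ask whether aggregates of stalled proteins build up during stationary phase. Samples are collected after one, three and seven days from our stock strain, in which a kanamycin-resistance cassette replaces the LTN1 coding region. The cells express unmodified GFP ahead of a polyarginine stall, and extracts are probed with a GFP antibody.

1. Keep the existing reporter. Only cells with working Ltn1 need lysine-free chains, and hence a carrier such as ribozyme-stalled Protein A ZZ, because lysine-free GFP accumulates poorly. Our strain has no Ltn1, so unmodified GFP persists and gains CAT tails.
2. Spin lysates at about 1,000 g for five minutes, boil in SDS and transfer the whole gel, so that aggregates are retained.
3. Compare the slow smear across days at equal loading, apart from the smear just above the monomer, which shows only tailing. Include an RQC2 deletion to verify both.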